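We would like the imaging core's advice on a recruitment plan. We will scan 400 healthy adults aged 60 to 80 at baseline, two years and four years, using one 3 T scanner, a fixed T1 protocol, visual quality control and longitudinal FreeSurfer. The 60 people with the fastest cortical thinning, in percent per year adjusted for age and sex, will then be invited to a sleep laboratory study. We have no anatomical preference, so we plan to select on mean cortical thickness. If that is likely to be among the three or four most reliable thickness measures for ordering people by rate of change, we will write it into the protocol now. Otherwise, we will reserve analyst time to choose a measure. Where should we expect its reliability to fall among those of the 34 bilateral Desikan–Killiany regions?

Ranking people by thinning depends on how much their true rates differ compared with the error in each slope. With scans at zero, two and four years, the fitted slope is just the last value minus the first, divided by four. An error of one percent per scan would thus become about 0.35 percent per year, which could easily match the real spread among healthy older adults.

My first instinct is that the whole-cortex mean should do well, because averaging removes noise. But it removes only errors that vary independently from place to place. Slight head motion, hydration, head position and scanner drift can shift the estimated boundaries across much of the cortex together, and that shift passes straight into the mean and then the slope. One percent is only about 0.025 mm. Your single scanner and fixed protocol remove differences between machines and sequences, and longitudinal FreeSurfer reduces processing noise, but neither removes the state of the person on the day. Visual checks catch only the more obvious motion.

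Then I consider what averaging does to the signal. People probably differ most in thinning in particular territories, including temporal cortex, where some of your volunteers will have early, silent disease. The mean dilutes those differences with large areas where people change more alike. Several temporal or cingulate regions could therefore order people better, even where single measurements are noisier. Excellent repeatability of thickness itself doesn't reassure me, since that rests largely on stable differences that drop out of a slope. Having 400 people doesn't sharpen any individual's slope either.

I would expect the mean to beat small, troublesome regions such as the frontal pole, but to land somewhere in the broad middle of the 34, possibly lower. I'm unsure of the exact position, though fairly confident that you shouldn't count on the top three or four.

I would reserve the analyst time. Write into the protocol that, before invitations go out, a mixed model using all three visits will estimate true slope variance and residual error for the mean and each region, and that the resulting slope reliability will determine the measure used to select your 60.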